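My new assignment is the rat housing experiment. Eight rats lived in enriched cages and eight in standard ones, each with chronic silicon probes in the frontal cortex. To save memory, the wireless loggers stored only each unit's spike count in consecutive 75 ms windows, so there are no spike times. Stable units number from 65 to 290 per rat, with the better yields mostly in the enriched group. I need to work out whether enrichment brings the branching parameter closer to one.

I should compare the rats at a shared, adequately large number of units, chosen after seeing how the estimate changes with unit count. Although these recordings are electrical, the loggers have done what a slow camera does: they summed spikes from a fixed set of neurons into long windows. Multistep regression can then underestimate m, and the low-yield standard rats would suffer most. Bins of a few milliseconds might have helped, but I cannot recover them.

For each rat, I will sample units at random many times over a range of sizes. Each sample gives a population count A(t), slopes r_k from regressing A(t+k) on A(t), and a fit of r_k = b·m^k.

Before revealing housing, I will settle on a size where the curves flatten. The rough guide of 125 comes from one model and may not suit these probes. Rats below my cutoff will be tallied by group and left out. The others each contribute their average, probably a lower bound. Matching is unproven, so I will rerun at other sizes, including 65.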